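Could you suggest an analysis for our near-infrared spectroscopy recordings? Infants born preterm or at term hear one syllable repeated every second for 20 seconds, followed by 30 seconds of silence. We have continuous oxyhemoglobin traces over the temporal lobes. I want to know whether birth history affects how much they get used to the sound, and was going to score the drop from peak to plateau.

Include the silence in your analysis. Any undershoot following a syllable subtracts from subsequent responses, so infants with deeper undershoots show larger drops without habituating more. Using the pooled trace, choose windows for the first peak, the plateau and the dip after the sound ends. Average each against a recovered prestimulus baseline. Compare plateaus among infants with matching dips, and fit plateau ~ group + peak + dip. A surviving gap makes a habituation difference more plausible, though adjustment can hide real effects. Evidence here is thin, so check whether simulated undershoots alone reproduce your gap.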